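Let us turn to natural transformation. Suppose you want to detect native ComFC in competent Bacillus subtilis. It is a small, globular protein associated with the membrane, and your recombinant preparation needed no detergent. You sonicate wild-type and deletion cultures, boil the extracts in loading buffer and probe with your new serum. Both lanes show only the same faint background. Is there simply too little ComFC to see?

Repeat the blot with unheated aliquots before you answer. Sonicate on ice with protease inhibitors, add reducing loading buffer, and divide each extract between two tubes. One waits on the bench for a quarter of an hour, and the other spends five minutes at 95 °C. Run equal amounts side by side.

Why bother for such a well-behaved protein? Because boiling can abolish a faint ComFC band despite its fold and solubility. We cannot assume every homologue does this, but if a band appears only in unheated wild-type extract, your first blot was a false negative.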